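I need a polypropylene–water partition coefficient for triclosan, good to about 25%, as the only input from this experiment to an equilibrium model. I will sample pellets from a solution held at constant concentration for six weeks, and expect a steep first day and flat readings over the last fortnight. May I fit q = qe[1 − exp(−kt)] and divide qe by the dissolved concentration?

Yes, you may. A steep start followed by slower uptake causes trouble when you want the rate constant, because an exponential forced through zero blends the two timescales and raises k. You need only the equilibrium value. When the curve nears a plateau, the usual fit gives a partition coefficient within roughly 10% of that from a model with an explicit early transient, which is comfortably inside your tolerance. Collect the flat final fortnight, fit your equation, and report qe divided by the dissolved triclosan concentration.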